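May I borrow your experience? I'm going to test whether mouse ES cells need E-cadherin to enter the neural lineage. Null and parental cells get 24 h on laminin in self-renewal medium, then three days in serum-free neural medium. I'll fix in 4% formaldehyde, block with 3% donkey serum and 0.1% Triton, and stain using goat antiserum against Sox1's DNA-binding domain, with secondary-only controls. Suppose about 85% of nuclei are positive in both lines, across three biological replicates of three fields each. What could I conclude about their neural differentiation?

You couldn't yet conclude that either line has become neural, or that E-cadherin is dispensable. You would know only that about 85% of nuclei in both lines contain something this antiserum recognises.

What stops me is the immunogen. The DNA-binding HMG domain is nearly identical in Sox1, Sox2 and Sox3, so a polyclonal raised against it is likely to bind all three unless it has been cross-adsorbed. Would that matter here? Sox3 might be tolerable, since it largely follows early neural fate, but Sox2 is abundant in undifferentiated ES cells and stays on in neural progenitors. A cell that never left pluripotency and one that converted perfectly could both score positive.

Could the Sox2 have gone by the time you fix? I wouldn't expect so after only three days, particularly in cells that have stalled, which is the very phenotype you're looking for. So although both lines get the same antibody, the error doesn't cancel. The parental cells could be mostly neural and the nulls mostly undifferentiated, and you might still count 85% in each. The secondary-only control won't reveal this, because the unwanted binding comes from the primary, and more replicates would simply reproduce it.

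I'd first stain both lines at the end of the 24 hours in self-renewal medium, when Sox1 should be essentially absent. Widespread bright nuclei there would tell you the reagent can't answer your question. For the real experiment, I'd use an antibody against a Sox1-specific region outside the HMG domain, confirm that it leaves those starting cells negative, and co-stain for Oct4. Add qPCR for Sox1, Pax6 and Nanog, ideally from day zero to about day five so that you can see a delay. If both lines then produce similar proportions of Sox1-positive, Oct4-negative cells, you can say that E-cadherin isn't required for neural entry under these conditions.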